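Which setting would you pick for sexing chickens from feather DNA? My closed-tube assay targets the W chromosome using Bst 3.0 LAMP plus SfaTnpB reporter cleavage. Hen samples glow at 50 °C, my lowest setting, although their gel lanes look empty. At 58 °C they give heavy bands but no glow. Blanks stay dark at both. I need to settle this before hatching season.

Follow the glow, and go cooler still. Every activated SfaTnpB cuts many reporters, so an empty lane can hold enough amplicon for detection. Your best temperature may lie beneath both the standard LAMP window and what the nuclease withstands by itself.

Compare 42, 44, 46, 48, 50 and 52 °C on serially diluted hen DNA, lowering primers and polymerase if they hinder cleavage. Keep whichever repeatedly detects the least DNA. Around 46–48 °C is likely but not established for your primers. Include roosters and blanks, and confirm by PCR, because cooler reactions may misprime.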